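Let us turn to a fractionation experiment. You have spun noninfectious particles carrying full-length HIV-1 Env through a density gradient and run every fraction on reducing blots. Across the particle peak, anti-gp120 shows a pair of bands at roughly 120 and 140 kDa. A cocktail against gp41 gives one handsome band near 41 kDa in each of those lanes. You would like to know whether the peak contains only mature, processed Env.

All those agreeing lanes feel persuasive, but every one relies on the same reagent. A cocktail can be excellent at finding free gp41 and still fail to reveal gp160. And despite its name, gp160 can sit at 140. So label your top band "probable precursor," and go and test it.

Your best tool is an antibody against the membrane-proximal external region, the MPER. Check that your Env has the 2F5 epitope, then reblot the peak with 2F5 at two micrograms per milliliter, beside Env-free particles and a matched amount of known gp160. You are looking for specific staining, even a trace, on the top band only. If the gp160 control stays blank, an empty sample lane tells you nothing.

Then back it up. Complete PNGase F digestion should leave anti-gp120 bands near 60 and 90 if precursor is present, and the mannose-binding lectin GNA should prefer the top band.

We don't know how widely cocktails fail this way, so check each strain. If the results point to precursor, report a mixture.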